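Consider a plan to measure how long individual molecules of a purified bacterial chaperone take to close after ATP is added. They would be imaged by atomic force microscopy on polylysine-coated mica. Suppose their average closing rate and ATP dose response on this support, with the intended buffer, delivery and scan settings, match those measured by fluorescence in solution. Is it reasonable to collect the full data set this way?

Polylysine is the usual way to hold particles still, and its flaw is that adsorption can perturb a protein. The channel rat P2X4 can appear slow and insensitive to ATP on it, although pH and delivery may account for much of that. Rates from a coated surface therefore need an independent check.

This chaperone already has one. Its kinetics and dose response on the coating agree with those in solution, under the very conditions proposed. The plan is sound, so keep those conditions and collect the data on polylysine.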